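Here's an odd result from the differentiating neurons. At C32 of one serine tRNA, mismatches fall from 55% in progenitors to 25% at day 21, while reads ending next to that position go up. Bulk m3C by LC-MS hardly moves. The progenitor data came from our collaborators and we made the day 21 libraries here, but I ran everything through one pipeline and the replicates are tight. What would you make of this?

My best bet is a difference in reverse transcription between the two labs. m3C can cause either a mismatch or a stop, and the balance depends on the enzyme, buffer, dNTP concentration and incubation time. Fewer mismatches with more stops is just what that would produce. Lab and cell stage are completely confounded, which neither a shared pipeline nor tight replicates can fix.

First, compare protocols and recalculate the signal as mismatches plus stops, divided by all reads reaching the site, including those ending at position 33. Then check other m3C32 sites, m1G37 and m2,2G26. A similar shift across them points to library preparation. Similar combined totals would support that too, although protocols requiring full-length cDNA discard stops, making the totals incomparable.

A real change in this one tRNA remains possible, since bulk LC-MS could easily hide it, but losing m3C should reduce both stops and mismatches. If only this tRNA shifts, check the exact stop position and whether the shorter reads map ambiguously among serine isodecoders.

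To settle it, get progenitor RNA from your collaborators and prepare it alongside your day 21 RNA, ideally three replicates each with one RT master mix. ProtoScript II in its supplied buffer with 1 mM dNTPs at 42 °C suits this, since it tends to read through m3C and leave a mismatch. If the difference survives, confirm it by HAC-seq or hydrazine and aniline cleavage with a northern blot.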